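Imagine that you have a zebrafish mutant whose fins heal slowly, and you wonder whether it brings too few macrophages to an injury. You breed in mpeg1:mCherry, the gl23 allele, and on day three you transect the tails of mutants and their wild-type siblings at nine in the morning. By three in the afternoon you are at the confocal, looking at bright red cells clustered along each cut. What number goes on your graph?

You cannot tell yet, because some of those red cells are neutrophils. Count them all, and a neutrophil defect can masquerade as a macrophage defect. So breed in mpx:GFP, allele i114, and look plane by plane. If green fills a red cell evenly, call it a neutrophil. If green is absent or confined to inclusions, call it a macrophage and graph it. Expect about a seventh of all labeled cells to share both colors, but far fewer with the color-swapped reporters. Those estimates come from a single laboratory, so measure yours in both genotypes.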